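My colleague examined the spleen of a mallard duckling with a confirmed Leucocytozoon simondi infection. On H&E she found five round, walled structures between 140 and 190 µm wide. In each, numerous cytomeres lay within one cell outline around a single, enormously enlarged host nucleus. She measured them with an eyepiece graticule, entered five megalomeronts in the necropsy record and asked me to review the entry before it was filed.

Her entry is correct. A large, walled Leucocytozoon structure becomes doubtful when no central body can be found, because ordinary meronts crowded into a vessel can look much the same. That situation calls for smooth muscle actin staining and a search for a lining, luminal erythrocytes and branches. Here, however, the giant host nucleus in each structure is the central body, and the cytomeres share that one cell. This establishes the stage without further staining. I approved the record as five megalomeronts, with her measurements unchanged.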